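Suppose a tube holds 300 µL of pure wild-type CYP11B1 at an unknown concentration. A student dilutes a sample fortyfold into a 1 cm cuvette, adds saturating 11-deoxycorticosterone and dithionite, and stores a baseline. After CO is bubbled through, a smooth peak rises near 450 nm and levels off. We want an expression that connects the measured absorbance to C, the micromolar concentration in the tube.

Most people would write C = 40 × (ΔA450 − ΔA490)/0.091. However, ferric enzyme cannot bind CO and cancels on subtraction, so the signal is actually 0.091fC/40, where f is the fraction converted. That calculation returns fC. Dithionite reduces substrate-saturated CYP11B1 incompletely, leaving f unknown and below one.

To bring f to one, replace the steroid with 5 mM Cymal-5, verifying that absolute spectra show a 448 nm band without 392 or 420 nm bands. Alternatively, eliminate f by omitting reduction. Pure, substrate-saturated, fully high-spin enzyme gives C = 40 × A393/0.096.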